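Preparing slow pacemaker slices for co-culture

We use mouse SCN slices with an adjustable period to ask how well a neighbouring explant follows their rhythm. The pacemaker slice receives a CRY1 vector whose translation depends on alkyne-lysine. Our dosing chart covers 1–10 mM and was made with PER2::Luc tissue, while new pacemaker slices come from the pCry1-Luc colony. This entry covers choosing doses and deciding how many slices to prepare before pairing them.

Doses read straight from the chart are likely to give pacemakers that run slower than intended. Upper doses may produce up to about twice the listed lengthening, and a dose listed as inactive may clearly slow the clock.

1. Check what each reporter does to CRY1 and its partners. The chart's line has luciferase fused to PER2, which binds CRY1. The new line has native PER2 and appears more sensitive. Raise the prediction itself as well as widening its range, even if untreated periods match.

2. Add 0.7–1 h to every chart entry from 1 to 10 mM. Use addition because scaling a zero would hide a change in the lowest effective dose. Expect smaller responses if you return to PER2::Luc.

3. Retain 1 mM and size its group for a discounted effect, since the correction is uncertain. For two comparisons with vehicle at 80% power, prepare 19 × (SD/effect)² + 1 slices per group. Assuming 0.6 h for both inputs gives 20.

4. Pilot both lines with a single virus batch, then update the effect and SD. Sharing a batch keeps vector potency from being mistaken for a line difference.

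5. Prepare about 25% extra at 10 mM and include 5 mM. The pCry1-Luc signal damps more strongly, and some slices may have no measurable period. Record every exclusion.

6. Before pairing, confirm that slowing lasts several cycles, reverses on washout, and appears in a second readout, such as calcium, in the same slices. These checks distinguish a slower clock from a single shift in phase.

The correction has a narrow evidence base, and line differences other than the fusion may contribute. Make a fresh chart for any other tissue or clock perturbation.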